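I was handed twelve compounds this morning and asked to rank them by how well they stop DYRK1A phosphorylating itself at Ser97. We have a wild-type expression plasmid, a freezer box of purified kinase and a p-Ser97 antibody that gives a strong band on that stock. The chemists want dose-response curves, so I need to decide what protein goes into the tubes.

Normally I would strip our stock with lambda phosphatase and add ATP, but Ser97 is modified during folding, and mature DYRK1A regains essentially nothing. Cold expression keeps the baseline low, yet cold-expressed wild type won't respond either, apparently because activation-loop tyrosine phosphorylation must come first. So I'll mimic that step with Y319E, or Y319D, leaving Tyr321 alone because acidic replacements there aggregate. I'll express it in E. coli from a cold-shock vector with 1 mM IPTG for 24 hours at 6 °C, purify it cold, and check that ATP raises p-Ser97 before spending any compound.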